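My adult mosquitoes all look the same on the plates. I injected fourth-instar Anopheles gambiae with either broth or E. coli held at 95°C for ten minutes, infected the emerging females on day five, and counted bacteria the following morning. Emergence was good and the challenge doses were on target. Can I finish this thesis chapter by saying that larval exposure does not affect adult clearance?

Repeat it with live bacteria first. Heating can abolish protection, whereas live E. coli should roughly halve female loads or do somewhat better. Give early fourth instars about 34,000 tetracycline-sensitive colony-forming units in 69 nL, then challenge with a resistant strain and plate on tetracycline to exclude carryover. Keep your existing groups, adding untreated larvae and larvae given undegradable 1 µm microspheres. The stimulus probably must last through metamorphosis, although that is unsettled. Bead protection would support the idea, and plating unchallenged adults without antibiotic will show whether the live cells remain.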